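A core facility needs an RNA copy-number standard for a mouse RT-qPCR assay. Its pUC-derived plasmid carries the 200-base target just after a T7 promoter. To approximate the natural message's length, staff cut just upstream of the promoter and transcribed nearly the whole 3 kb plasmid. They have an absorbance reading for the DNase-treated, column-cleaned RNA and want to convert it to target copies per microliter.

Copies equal total mass divided by mean mass per molecule. These polymerases cross the pUC origin, which can stop roughly half, and both products carry the target. If a fraction p stops at distance d, mean length is pd + (1 − p)L, where L is full length. True copies therefore exceed the usual estimate by the factor L/[pd + (1 − p)L].

Because p is uncertain for this orientation and reaction, remake the standard. End the template before the origin, adding insert to reach 3 kb. Confirm one band on a denaturing gel, then convert mass using L.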